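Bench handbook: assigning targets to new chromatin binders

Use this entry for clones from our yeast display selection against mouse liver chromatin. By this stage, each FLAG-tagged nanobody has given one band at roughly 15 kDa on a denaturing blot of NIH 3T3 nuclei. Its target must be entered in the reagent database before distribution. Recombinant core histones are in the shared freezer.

1. Run extract, each histone, H2A with H2B, and H3 with H4. Even a clean band can reflect dimer-only binding, probably through reassociation on the membrane, which individual histones would miss.
2. Use 1 µg of each histone, alone or paired, so dose cannot explain differences.
3. Reuse the original electrophoresis and transfer settings, since sharper separation could part the partners.
4. When only a pair reacts, confirm it, since precedent is scant. Overlay each blotted subunit with partner or buffer, wash and probe. Compare complex and subunits by ELISA. Only combined partners should react.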